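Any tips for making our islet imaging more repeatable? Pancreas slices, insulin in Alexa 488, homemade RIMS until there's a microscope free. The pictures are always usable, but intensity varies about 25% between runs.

I would first standardise the time in RIMS, since waiting for a microscope gives each run a different degree of clearing and potential signal loss. Hold stained slices in PBS with 0.02% azide, dark at 4°C, and transfer them a fixed time before your booking, say 24 hours. Post-fixing for 20 minutes in 4% PFA helps keep the antibodies in place.

A few other habits should help:

- Make one large batch of RIMS, seal it tightly and check its pH and refractive index (usually about 7.5 and 1.46), because evaporation changes the optics. Its iohexol (Histodenz) also dims Alexa 488 more as the concentration rises. With a label as bright as insulin, RIMS is fine as long as that concentration stays constant.
- Use the same microscope and settings after a 30 minute warm-up, and compare islets at matched depths.
- Keep fixation time, antibody lots and volume per slice constant. Insulin is abundant enough to deplete antibody, so increase the amount if large islets have bright rims and dim centres.

To find the source, image slices from one staining batch after one, three and seven days in RIMS, staggered so that all share one session. If they match, check instrument drift with a fluorescent reference slide, then suspect staining.

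A 25% spread is fairly ordinary and matters little for islet counts or volumes if thresholds adapt to each run. For intensity comparisons, process the groups together and normalise to a reference pancreas slice included every time.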